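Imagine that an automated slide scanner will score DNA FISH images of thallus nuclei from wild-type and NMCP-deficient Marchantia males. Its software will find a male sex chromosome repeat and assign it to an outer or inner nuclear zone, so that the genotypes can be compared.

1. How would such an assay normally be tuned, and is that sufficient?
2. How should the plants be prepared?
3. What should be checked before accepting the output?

1. People usually tune on routinely fixed wild type, which misses a failure confined to the mutant: the same fixation makes its repeat undetectable. This could reflect impaired hybridization, or overall dimming that sinks a diffuse signal into background.

2. Give thalli of both genotypes identical treatment in 0.1% formaldehyde before releasing their nuclei. The mutant repeat then becomes detectable.

3. Inspect nuclear outlines, the wild-type pattern and the share of intact nuclei with signal. Zero spots does not prove deletion, so send any blank line for FISH on chromosome spreads.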